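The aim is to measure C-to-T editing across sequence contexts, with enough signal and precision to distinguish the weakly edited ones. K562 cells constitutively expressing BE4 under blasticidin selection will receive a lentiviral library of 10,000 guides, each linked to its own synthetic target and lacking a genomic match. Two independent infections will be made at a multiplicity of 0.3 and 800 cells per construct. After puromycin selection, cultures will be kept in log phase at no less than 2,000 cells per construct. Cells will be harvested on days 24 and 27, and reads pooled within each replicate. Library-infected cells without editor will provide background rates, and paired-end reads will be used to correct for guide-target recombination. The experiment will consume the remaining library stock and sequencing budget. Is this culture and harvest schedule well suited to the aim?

Weak editing is measurable only if enough edited molecules stand above background. At 2,000 cells per construct, a 1% rate represents about twenty cells, which is modest but useful when many constructs share a context. The editor-free control and recombination correction address the main false signals, and guides without genomic matches should have little effect of their own on growth.

The case for waiting until days 24 and 27 is that edits are permanent, so slow targets have time to accumulate them. Strong targets may saturate, a tolerable price given the aim. But the measurement is the edited fraction of a growing population. Do the cells that edit keep their share of it? Nothing in the design ensures that. BE4 carries a deaminase that acts on RNA and DNA independently of the guide, together with inhibitors of uracil repair, so high expression can impose a growth cost. Blasticidin removes cells that lose resistance, but can spare those with reduced expression or an inactive editor.

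The cells richest in edits are therefore liable to be diluted by those poorest in them. K562 doubles roughly daily. If active cells grow just 10% more slowly, twenty-five doublings reduce their ratio to inactive cells nearly sixfold, taking a culture from 80% active to about 40%. Measured editing could then plateau or fall, leaving weak contexts with little extra signal and several more weeks of drift. High coverage cannot prevent this selection, both infections could suffer it alike, and pooling two late harvests would conceal the trend.

The size of the growth cost in this line is unknown, so a decline is a credible risk rather than a certainty. However, the schedule stakes all the remaining library on that cost being negligible, whereas one to two weeks should already allow substantial editing.

The harvests should move to about days 7 and 14, using the same sequencing budget. They should be indexed separately, so that any rise or fall is visible before reads are pooled.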